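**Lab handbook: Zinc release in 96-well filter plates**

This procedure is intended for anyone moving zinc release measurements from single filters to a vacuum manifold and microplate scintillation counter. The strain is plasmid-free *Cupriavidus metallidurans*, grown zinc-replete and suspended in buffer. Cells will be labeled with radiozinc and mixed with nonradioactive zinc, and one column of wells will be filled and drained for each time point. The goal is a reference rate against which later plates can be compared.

The concentration of the unlabeled zinc chase needs the most care. It is tempting to raise it so that every well has plenty, but in buffer this zinc-replete strain shows roughly 40% slower initial net efflux at 1 mM than at 0.1 mM. The higher dose would set the reference too low.

Why should more chase release label more slowly? Probably the cells are overloaded. In growth medium, 1 mM leaves them with about ten times as much zinc as 0.1 mM, and such a load could inhibit them or dilute their internal tracer. It is also possible that zinc binding or precipitating outside the cytoplasm traps label. The choice of dose does not depend on which explanation is right.

1. **Label one suspension with 1 µM radiozinc for 20 minutes.** A common batch gives all wells the same starting material.
2. **Filter the first column before chasing.** These wells define the starting label.
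3. **Bring the remaining suspension to 0.1 mM unlabeled zinc.** This supplies a hundredfold excess over the tracer with much less metal than 1 mM.
4. **Transfer and drain further columns over 20 minutes.** Place several early, because a final reading alone cannot give an initial rate.
5. **Subtract cell-free blanks and divide by the starting counts.** The early slope of this retained fraction gives the rate of loss.
6. **Record it as a net rate at 0.1 mM.** Even this dose adds zinc to the cells and is not expected to halt tracer uptake.
7. **Check the dose before putting another species or metal on the plate.** The effect described above belongs to this strain and zinc. Share one labeled batch between your normal chase and a tenth of it, keeping both far above the tracer, and follow the retained fractions. Where the normal chase consistently holds back more label, start by trying the lower concentration.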